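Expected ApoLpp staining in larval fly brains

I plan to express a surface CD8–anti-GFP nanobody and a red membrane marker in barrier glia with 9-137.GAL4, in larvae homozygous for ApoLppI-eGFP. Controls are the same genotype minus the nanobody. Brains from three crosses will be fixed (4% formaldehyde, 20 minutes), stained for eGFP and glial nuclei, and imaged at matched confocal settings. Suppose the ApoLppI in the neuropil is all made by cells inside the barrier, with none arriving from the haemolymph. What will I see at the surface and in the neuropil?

The nanobody holds GFP-tagged protein that touches the barrier glia. The fat body still secretes abundant ApoLppI-eGFP into the haemolymph, so the trap will load whether or not any of that protein normally enters the brain.

Could the trap also drain the locally made pool, since the nanobody can sit on the barrier's inner face? It may capture some nearby protein, but it is tethered to the membrane and separated from most of the neuropil by the cortex. It catches only molecules that have already travelled out to the barrier, while cells inside keep supplying the neuropil, so substantial depletion is unlikely.

At the surface, expect a brighter eGFP rim than in controls, coinciding with the red membrane marker around the barrier glial nuclei. In the neuropil, expect about the same pattern and intensity as in controls. The bright rim shows that the trap binds its target, and the preserved neuropil signal is what a source inside the barrier predicts.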